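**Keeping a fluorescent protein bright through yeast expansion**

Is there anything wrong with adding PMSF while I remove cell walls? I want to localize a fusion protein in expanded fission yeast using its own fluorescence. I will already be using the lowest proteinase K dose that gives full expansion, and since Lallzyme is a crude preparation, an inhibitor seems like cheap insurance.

**Best answer**

Yes, it spoils expansion. With proteinase K at its minimum, PMSF in the Lallzyme step leaves cells unexpanded, partly expanded or warped. PMSF may block a stray protease that shares the work of protein digestion, or it may interfere with wall removal.

To save fluorescence, skip detergent before wall digestion, retaining 0.2% Triton in the proteinase K buffer. Then add 0.05% fresh glutathione at gelation for a small, variable bonus. Retitrate proteinase K after any change to the wall step, and run this experiment with your Lallzyme uninhibited.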